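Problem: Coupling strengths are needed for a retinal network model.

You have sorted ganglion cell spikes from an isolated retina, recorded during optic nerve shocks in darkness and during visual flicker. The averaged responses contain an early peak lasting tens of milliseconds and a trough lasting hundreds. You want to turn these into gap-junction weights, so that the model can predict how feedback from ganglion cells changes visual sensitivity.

First establish which phase depends on gap junctions, by recording the same cells with and without 100 µM meclofenamic acid. Typically the trough disappears, showing that the drug took effect, while the peak persists. Weights fitted to such a peak could be far too large, because it may partly reflect excitability changes induced by the stimulation. Clean bath controls and absent antidromic spikes offer no protection.

Then build the model as follows.

1. Represent any resistant peak as a separate shock-dependent term, and omit it when simulating natural vision.
2. Route the trough through coupled inhibitory amacrine cells if it also yields to 100 µM picrotoxin with 1 µM strychnine, applied separately.
3. At each delay, fit a sigmoid to spike probability against the filtered flicker, with both bounds free. A raised floor indicates nonspecific firing, while a lowered ceiling indicates reduced gain.

If drugs are unavailable, leave the peak's mechanism unassigned. The expected pattern rests on little evidence, all from salamander, so verify it in your tissue before fixing any weights.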